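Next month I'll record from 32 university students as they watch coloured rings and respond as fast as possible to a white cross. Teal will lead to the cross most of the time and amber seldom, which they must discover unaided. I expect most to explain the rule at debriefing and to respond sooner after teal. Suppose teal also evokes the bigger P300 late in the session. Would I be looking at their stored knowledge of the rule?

Responses will be quicker after teal, so my two averages will differ in speed as well as in cue. In young adults who can state such a rule, the waveforms largely overlap in subsets equated for response time, and a strict whole-scalp test finds no difference. Meanwhile, quick and slow trials with the strong cue differ much as the two cues did. Preparation on that trial is the probable reason. Not every lab gets the same result, so I need to look for myself.

I'll take late trials from students who explain the rule and measure parieto-occipital amplitude 300–600 ms after the ring. Within each student, I'll pair teal and amber trials less than 5 ms apart in response time, repeat at 10 and 15 ms, and contrast the fastest and slowest teal thirds.

Crucially, I'll also draw equally small unmatched sets from those students, apply the same test, and compare effects with confidence intervals. If those sets lose the effect, a matched null is uninformative.

An effect that survives matching carries cue information beyond speed. If matching alone clearly shrinks it and fast teal exceeds slow teal, I'll call it performance-linked and take knowledge from the debriefing.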